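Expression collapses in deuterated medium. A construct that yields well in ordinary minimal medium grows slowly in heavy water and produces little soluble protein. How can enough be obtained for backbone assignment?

Poor adaptation to D2O is the likeliest cause, so adapt gradually and induce cooler for longer.

1. Take fresh transformants through minimal medium in 0, 50, 70 and 100% D2O, transferring growing cells and keeping OD600 above 0.1.
2. Induce at OD600 0.7 to 0.8 with 0.2 to 0.5 mM IPTG, at 20 °C for 24 to 36 hours.
3. Compare total and soluble fractions from 25 mL trials. For low total yield, add 1 g/L suitably labelled algal hydrolysate. For insoluble protein, reduce temperature and IPTG.
4. If growth remains poor, grow in LB, transfer at fourfold density into labelled D2O medium, and induce after one to two hours.

Protonated carbon-13 glucose in D2O often gives sufficient deuteration for TROSY assignment. Below about 20 to 25 kDa, try without deuteration.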